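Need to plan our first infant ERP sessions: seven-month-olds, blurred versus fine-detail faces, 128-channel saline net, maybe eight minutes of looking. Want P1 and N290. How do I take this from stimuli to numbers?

I'd use two conditions in a passive viewing task and pilot on three to five babies. Start with about ten faces, roughly 12 degrees wide at 60 cm. Filter below 2 cycles per degree for blurred and above 6 for fine detail, then match luminance and RMS contrast. Check that the fine faces evoke a response, since infant acuity is limited.

Show them in random order for 500 ms, with 800 to 1200 ms gaps, only while the baby looks. Aim for 50 or more trials each, with attention getters ready and synchronised video. Soak the net beforehand, have a second person distract with toys, and record at 500 Hz or more with impedances below 50 kΩ. Measure screen delay with a photodiode.

Filter at 0.3 to 30 Hz, epoch from -100 to 800 ms and baseline correct. Drop the outer electrode ring, reject trials with looks away, mark channels exceeding about ±200 µV, and interpolate if no more than 10% are bad, otherwise rejecting the trial. Then average reference.

Take mean amplitudes around 100 to 180 ms near O1, Oz and O2 for P1, and 250 to 350 ms over lateral posterior clusters for N290, confirming windows on the average of both conditions. Fine detail can turn those P1 sites negative in some adult setups, which may not hold for infants, so plot each condition separately and use sites with a positive peak in both. Also check N290 relative to P1, because earlier differences carry over. Require at least ten clean trials per condition, and expect to lose a third to half of your babies.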